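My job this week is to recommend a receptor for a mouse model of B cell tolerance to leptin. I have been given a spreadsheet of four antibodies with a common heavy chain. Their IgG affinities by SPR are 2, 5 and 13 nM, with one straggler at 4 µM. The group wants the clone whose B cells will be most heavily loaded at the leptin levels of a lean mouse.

An antibody's soluble KD need not describe how it captures and holds antigen as a B cell receptor. I can reasonably drop the micromolar clone, but I should regard the other three as tied. The support for this is a small body of insulin work, so only cells will tell me whether leptin behaves similarly.

I will put the three light chains and a nonbinding one into IL-7-grown marrow from RAG-deficient, heavy-chain transgenic donors. A Fab stain will let me select equal receptor levels without crosslinking.

I need two mouse leptin titrations, both running from physiological levels to saturation. One will use singly biotinylated leptin. The other will use unmodified leptin, rapid washes against a timer, and a noncompeting detector. Subtracting background and dividing by the saturated value gives me occupancy.

For retention, I will chase labeled leptin with excess unlabeled leptin, fit background + amplitude × exp(−koff × t), and compute 0.693/koff.

My recommendation will follow occupancy at lean-mouse concentrations, supported by that half-life, even if it overturns the spreadsheet.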